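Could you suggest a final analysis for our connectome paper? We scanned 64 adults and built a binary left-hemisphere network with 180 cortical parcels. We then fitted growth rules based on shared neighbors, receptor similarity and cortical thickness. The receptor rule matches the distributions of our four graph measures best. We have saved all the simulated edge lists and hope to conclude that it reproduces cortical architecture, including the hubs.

Make long-range accuracy the deciding analysis. The usual distribution score, max(KS), is more sensitive to short edges being moved at matched length, although moving long ones displaces hubs more. Your winner may simply capture local clustering.

For every rule, divide shared edges by empirical edges separately below 30 mm, at 30–90 mm and above 90 mm. Give each band's fraction of false generated edges, and rank-correlate simulated with observed parcel degrees. If long-edge recovery and degree agreement fall well below those between your participants at matched density, claim only a distributional match.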